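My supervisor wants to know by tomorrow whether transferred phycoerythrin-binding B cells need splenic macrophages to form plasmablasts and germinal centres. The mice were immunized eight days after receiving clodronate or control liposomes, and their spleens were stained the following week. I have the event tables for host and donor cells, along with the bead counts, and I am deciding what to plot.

Raw numbers could fool me. Even after that delay, clodronate may have left far fewer B cells overall, making every donor subset look badly primed. Findings are sparse and vary by lab, so I will check our B cell totals first. If they fell, I will report that separately and plot 100 × donor subset events ÷ total B cell events for each spleen. This assumes donors shrink with the pool, so I will ask for unimmunized recipients of both treatments to confirm that their donor frequencies are similar.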